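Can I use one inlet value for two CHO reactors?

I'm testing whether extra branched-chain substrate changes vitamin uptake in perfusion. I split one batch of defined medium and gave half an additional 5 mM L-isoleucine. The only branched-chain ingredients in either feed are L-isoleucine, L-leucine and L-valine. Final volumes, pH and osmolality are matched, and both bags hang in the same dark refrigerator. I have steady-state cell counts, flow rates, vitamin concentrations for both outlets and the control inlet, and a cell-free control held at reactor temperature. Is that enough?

Yes, that is enough for the ordinary calculation.

Sharing an inlet value becomes risky when one feed contains millimolar keto isoleucine or keto leucine. Those keto acids can speed riboflavin breakdown, and keto isoleucine can remove a large share in fresh medium while leaving thiamine about the same. Each finished feed then needs its own riboflavin assay, or vitamin lost in the bag gets counted as uptake.

You added L-isoleucine, the amino acid itself, and neither feed contains a branched-chain keto acid. That cause of unequal inlets is therefore absent. With the same batch, dilution and storage, the control inlet is a reasonable vitamin value for both.

For each vitamin, use q = D × (Cin − Cout)/Xv. Take Cin from your shared measurement, and use each reactor's own perfusion rate D, outlet concentration Cout and viable cell density Xv. Deduct any background decay shown by your cell-free control, as you normally would, and compare the rates along with their uncertainty. If you also calculate isoleucine uptake, remember that its inlet concentration differs by design.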